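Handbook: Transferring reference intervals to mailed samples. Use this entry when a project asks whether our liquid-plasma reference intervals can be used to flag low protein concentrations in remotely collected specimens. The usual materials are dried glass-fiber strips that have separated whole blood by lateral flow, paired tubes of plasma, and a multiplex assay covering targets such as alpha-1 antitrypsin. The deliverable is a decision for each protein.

1. Exclude the 5 mm of plasma bordering the red cells. Although it looks suitable, its protein yield per area can approach twice that of the rest, so a deficient specimen could appear normal.

2. Extract the full width from 5 to 20 mm, staying inside the plasma zone. Recovery eases downward here too, making small punches sensitive to placement.

3. Verify this window before cutting project specimens, since it comes from one design and few healthy donors. Run adjacent 5 mm sections in triplicate from at least two people, and locate where uncorrected recovery flattens. Repeat for different blood volumes or unusual hematocrits.

4. Calculate volume as area × a factor calibrated against paired plasma, because consistent cutting does not establish accuracy.

5. Remove offsets shared by all proteins on a replicate using response × (mean total protein across strips / strip total protein). Also examine raw values, because normalization can hide someone's truly low total protein.

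6. Consider transferring an interval only if that target's coefficient of variation is below 20% and its strip-to-liquid ratios show agreement across several donors. Panel-wide correlation can mask individual biases that would misclassify people.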